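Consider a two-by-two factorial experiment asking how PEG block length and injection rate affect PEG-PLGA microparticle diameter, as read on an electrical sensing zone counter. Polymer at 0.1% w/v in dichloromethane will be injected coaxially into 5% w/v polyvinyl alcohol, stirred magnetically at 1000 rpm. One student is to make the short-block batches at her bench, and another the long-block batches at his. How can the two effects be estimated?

Follow a reading back to its origin. The counter sizes a particle, the particle comes from a droplet, and the droplet forms on a particular stirrer. Each batch mean therefore contains a block-length term B, an injection term R, a stirrer term S and noise.

Both injection rates appear at each bench, so an additive S cancels from their contrast. Block length changes with the bench, so its contrast estimates B + (S₂ − S₁). That bracket can be around a third of the diameter despite matching rpm, and counting more particles cannot shrink it.

To remove it, use one stirrer, bar, vessel and needle throughout. If two mismatched units are unavoidable, try running all four conditions on both, modeling formulation, stirrer and their interaction.

Why would equal settings give unequal sizes? The cause hasn't been identified, and the evidence covers a lone pair of models. Their motors or designs might deliver different agitation, or one unit might simply run slow, in which case even matching models could disagree.

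Have both students use the same physical stirrer, each making all four conditions.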